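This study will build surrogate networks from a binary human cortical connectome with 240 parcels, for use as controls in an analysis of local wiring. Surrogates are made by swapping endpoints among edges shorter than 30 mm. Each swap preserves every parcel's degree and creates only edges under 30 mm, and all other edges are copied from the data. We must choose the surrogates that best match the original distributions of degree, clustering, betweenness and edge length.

Every long edge and every parcel's degree is fixed by construction. Separate checks of long-range accuracy are needed when long edges can move, because they can displace hubs while drawing little penalty from max(KS). Here, long-edge recovery and degree correlation both necessarily equal one. We will therefore select in the standard way. For each surrogate, we will compute the Kolmogorov–Smirnov distance from the original on each of the four measures, record the maximum, and retain the 100 surrogates with the smallest values.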